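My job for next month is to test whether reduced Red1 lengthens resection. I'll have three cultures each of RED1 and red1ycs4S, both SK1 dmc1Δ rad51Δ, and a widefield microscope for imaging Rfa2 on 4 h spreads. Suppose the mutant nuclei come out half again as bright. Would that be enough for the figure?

The usual move would be to outline each nucleus, sum its Rfa2 and call that resected DNA, but the outline also takes in large Rfa2 clumps where DAPI is weak. These are frequent in resection-defective rad50S cells too. Worse for me, they become more common in dmc1Δ rad51Δ as Red1 drops, so they follow the very variable I'm testing. Although red1ycs4S does resect further at CCT6, brighter nuclei couldn't demonstrate it.

So I'll split each culture. DNA taken at 0 h and 4 h goes onto a CCT6 Southern, where I'll calculate (signal in bands above the parental band)/(lane signal), minus the same ratio at 0 h. I'll quantify breaks independently, since the mutant makes somewhat fewer.

The remaining cells get spread and stained for Rfa2 and Zip1, next to a matched rad50S strain. Working blind, I'll tally clumps apart from foci and tracks in 100 or more Zip1-positive nuclei per genotype.

Masking clumps is worth trying, with both intensities shown, though it's unproven as a resection readout. The blot will be the main panel.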